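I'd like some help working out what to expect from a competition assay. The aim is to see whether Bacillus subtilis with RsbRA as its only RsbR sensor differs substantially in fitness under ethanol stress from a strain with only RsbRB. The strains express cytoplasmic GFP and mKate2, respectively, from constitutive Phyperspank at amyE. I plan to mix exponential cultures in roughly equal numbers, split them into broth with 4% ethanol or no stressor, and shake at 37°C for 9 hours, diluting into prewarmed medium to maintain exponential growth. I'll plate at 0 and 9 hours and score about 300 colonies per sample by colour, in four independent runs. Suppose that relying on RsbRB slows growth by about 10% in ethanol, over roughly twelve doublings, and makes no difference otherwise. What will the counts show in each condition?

While the RsbRA strain completes twelve doublings in ethanol, the RsbRB strain will manage about 10.8. That gap of 1.2 doublings raises the green-to-red ratio about 2.3-fold.

Could unequal costs of GFP and mKate2 shift this? Both are expressed from the same promoter and locus, so any difference should be small. Even a 1% growth difference would move an equal mixture only to about 52:48 over twelve doublings. Erasing your effect would take a difference ten times that, and your unstressed culture would expose any general burden of that size.

Counting 300 colonies gives a standard error of roughly three percentage points per sample, so four runs should easily resolve a twenty-point shift from the starting counts.

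Expect about 150 green and 150 red colonies at time zero, and much the same after 9 hours without stress. In ethanol, expect about 210 green RsbRA colonies to 90 red RsbRB colonies, or 70:30.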